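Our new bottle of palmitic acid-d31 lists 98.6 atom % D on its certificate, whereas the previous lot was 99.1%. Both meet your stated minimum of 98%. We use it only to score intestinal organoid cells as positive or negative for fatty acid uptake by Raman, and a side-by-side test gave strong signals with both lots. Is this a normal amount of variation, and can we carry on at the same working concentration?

Yes, that is normal variation between lots, and you can carry on at the same working concentration. Going from 99.1 to 98.6 atom % D lowers the total C–D signal by only about 0.5%, far less than ordinary differences in uptake between cells. The change in molecular weight is also negligible, so you can weigh out the same amount.

Your side-by-side test is the check that matters for a positive or negative readout, and no further validation is needed. As you switch over:

- Keep your current BSA ratio, incubation time, acquisition settings and scoring threshold.
- Include unlabelled organoids as your routine negative control, since they define the background around 2100 cm⁻¹.
- Record the lot number and changeover date, and file the comparison spectra with the certificate.

If signals ever weaken noticeably, look first for cloudiness or precipitate in the palmitate preparation, because how much stays in solution matters much more than an enrichment difference this small.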